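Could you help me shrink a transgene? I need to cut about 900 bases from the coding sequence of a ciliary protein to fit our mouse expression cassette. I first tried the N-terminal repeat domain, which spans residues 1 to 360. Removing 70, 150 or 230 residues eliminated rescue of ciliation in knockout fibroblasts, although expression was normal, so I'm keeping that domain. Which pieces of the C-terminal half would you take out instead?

Your best candidate may still be the repeat domain. Removing all of it would save about 1,080 bases, and you haven't tested that yet. Your constructs leave incomplete sets of repeats, which can accumulate normally while misfolding or hindering the rest of the protein. A clean removal sometimes works where smaller ones fail, although nobody can say how often.

Before redesigning the other half, I would do this:

1. Check where the repeats end, then make three constructs starting just beyond them, perhaps at residues 361, 370 and 380.
2. Count ciliated cells alongside full-length and empty-vector controls, scoring enough to see weak rescue. Include constructs that localize poorly.
3. Convert the counts to a percentage of full-length rescue, and retest any active construct from independent clones.

If one works, decide whether its activity is sufficient for your purpose, then validate it in mice. A domain that fibroblasts can spare may matter in an animal. If all three fail at normal expression, keep the domain and try removing whole domains elsewhere.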